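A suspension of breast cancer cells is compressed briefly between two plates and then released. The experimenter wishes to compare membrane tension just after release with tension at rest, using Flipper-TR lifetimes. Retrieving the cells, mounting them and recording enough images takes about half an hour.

Live imaging would largely record cells that had already recovered. Instead, stain before compression and fix immediately on release, using 4% paraformaldehyde for 15 minutes at room temperature. Although the probe responds reversibly, the longer lifetime of a stretched membrane can survive fixation. Compare the result only with identically fixed resting cells, and report a relative change. Because the approach has had little validation, also fix stained cells in full-strength PBS and, while swollen, in half-strength PBS. Unless the swollen cells read higher, an absent compression effect cannot be interpreted.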